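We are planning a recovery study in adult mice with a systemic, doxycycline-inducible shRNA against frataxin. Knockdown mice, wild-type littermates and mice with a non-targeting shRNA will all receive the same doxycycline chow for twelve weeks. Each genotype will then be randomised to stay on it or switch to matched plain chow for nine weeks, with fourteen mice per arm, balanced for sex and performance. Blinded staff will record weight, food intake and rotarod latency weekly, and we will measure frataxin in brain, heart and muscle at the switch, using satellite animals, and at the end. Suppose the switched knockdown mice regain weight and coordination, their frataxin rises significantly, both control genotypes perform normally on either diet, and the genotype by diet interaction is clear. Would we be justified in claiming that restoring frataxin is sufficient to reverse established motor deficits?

Your controls deal with several ordinary explanations for a recovery. Weekly rotarod testing brings practice effects, but the knockdown mice that stay on doxycycline get equal practice, and randomisation protects against regression to the mean. The non-targeting line covers the general burden of expressing a hairpin. Regained weight could influence latency, although heavier mice usually fall sooner, and your weekly records will help show whether coordination merely follows general health.

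The harder issue is that changing the chow does two things at once: it lets frataxin return, and it removes doxycycline. That drug inhibits mitochondrial translation, while frataxin deficiency impairs the supply of iron-sulphur clusters to the same respiratory chain. A dose that healthy mitochondria tolerate could therefore be harmful once frataxin is low, although results on this differ between laboratories. Do your controls exclude this? Both have normal frataxin, so they show only that the drug is tolerated by animals with their respiratory reserve intact.

Suppose the motor deficit needs both insults. Only knockdown mice would become impaired, and those kept on the drug would stay impaired. Switched mice would improve because the drug had gone, even if their rising frataxin contributed little. You would see normal controls, a significant rise in protein and a clear genotype by diet interaction, exactly as you describe. Frataxin restoration may well be the main cause of recovery, but these data cannot tell you its share.

Separating the two requires changing frataxin while holding the drug constant. You could deliver shRNA-resistant frataxin to the affected tissues at week twelve in mice that remain on doxycycline, alongside an empty-vector group. Recovery there would support sufficiency and also answer the possibility of off-target silencing by this particular hairpin.

I would run the planned study, but claim only that established deficits are reversible after doxycycline withdrawal, accompanied by recovery of frataxin. That conclusion would be secure and useful. Reserve the word sufficient until you have a rescue with the drug still present.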